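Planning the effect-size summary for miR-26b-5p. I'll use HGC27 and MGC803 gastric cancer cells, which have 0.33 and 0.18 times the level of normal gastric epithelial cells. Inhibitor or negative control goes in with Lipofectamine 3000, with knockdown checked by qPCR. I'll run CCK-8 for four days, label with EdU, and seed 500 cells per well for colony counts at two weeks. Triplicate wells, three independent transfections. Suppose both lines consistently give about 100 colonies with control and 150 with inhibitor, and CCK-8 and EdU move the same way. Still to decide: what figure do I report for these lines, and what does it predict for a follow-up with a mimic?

My first question is whether these lines have enough miR-26b-5p left to inhibit. Levels of 0.33 and 0.18 times normal are reduced, but can still represent a functional pool. If that pool were negligible, I'd expect little response. A misleading increase would require an off-target effect, or a growth-suppressing control oligo, large enough to shift three assays in both lines. That is possible, but relief of residual repression is the simpler reading. Low starting levels mainly limit how far I can carry the number to other cells.

I also wonder about a transient inhibitor in a two-week assay. It will dilute as cells divide, but early survival and growth help determine which cells form countable colonies, and EdU and CCK-8 support an early effect. Fading would more likely shrink the difference than create it.

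I'd therefore report a 1.5-fold increase in colony number, or 50%, for each line, with plating efficiency rising from 20% to 30%. I'd calculate each confidence interval from the three independent transfections and give CCK-8 and EdU their own effect sizes. For a mimic, I'd predict fewer colonies, less EdU incorporation and a lower CCK-8 signal than with its matched control, since both lines have ample room for restoration. The size doesn't follow from the inhibitor result, so I wouldn't assume the reciprocal of about 67 colonies. Mimics often exceed physiological levels and target repression saturates, so I'd measure it with a short dose series.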